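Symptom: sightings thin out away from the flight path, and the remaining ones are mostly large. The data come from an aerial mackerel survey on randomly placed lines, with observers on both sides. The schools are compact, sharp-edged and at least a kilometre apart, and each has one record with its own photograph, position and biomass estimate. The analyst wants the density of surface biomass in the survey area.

Most analysts would start by fitting a detection function with school biomass as a covariate, and here that is the right choice.

It misleads when observers decide how loose schools are grouped, splitting patches near the line and merging them farther out. Sightings then dwindle while total schools and biomass per distance band stay flat, which calls for a strip transect. Here, however, each record is one isolated school, defined identically at every range. Nothing can be regrouped, so the pattern points to small, distant schools being missed.

1. Fit half-normal and hazard-rate models to perpendicular distances, with log biomass as a covariate, truncating the sparse tail at w.
2. Choose by AIC and check goodness of fit.
3. Calculate D = Σ(B/p)/(2wL), where B is each school's biomass, p is its fitted average detection probability within w, and L is the distance searched.
4. Bootstrap transects for confidence limits.

This assumes that surface schools on the line are always seen. Estimating the whole stock also requires knowing the fraction at the surface.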